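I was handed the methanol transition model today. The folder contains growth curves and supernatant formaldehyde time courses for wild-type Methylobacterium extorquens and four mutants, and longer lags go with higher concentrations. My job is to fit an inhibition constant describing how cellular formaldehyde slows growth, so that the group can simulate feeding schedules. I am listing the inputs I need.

My equation needs the concentration inside cells, and I only have the one outside. A lagging mutant might shed several times more while remaining viable and internally normal, so even an excellent fit could describe nonexistent poisoning.

I'll request fresh cultures, wild type included, inoculated around OD600 0.2 and sampled every two to three hours for colony counts and Purpald assays of bead-beaten pellets. I'll scale lysate concentrations by resuspension volume over total cell volume. I'll consider a toxicity term only where internal excess accompanies falling viability, and even there causation remains my assumption.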